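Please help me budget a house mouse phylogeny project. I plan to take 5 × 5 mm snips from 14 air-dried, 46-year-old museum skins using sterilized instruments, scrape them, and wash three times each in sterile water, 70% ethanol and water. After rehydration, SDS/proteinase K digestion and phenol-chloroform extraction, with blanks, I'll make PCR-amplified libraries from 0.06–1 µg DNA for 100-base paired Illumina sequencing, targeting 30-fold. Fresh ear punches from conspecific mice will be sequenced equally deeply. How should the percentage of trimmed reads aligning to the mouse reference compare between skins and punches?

The alignment percentage depends on what happened to the DNA between skinning and extraction. A thin mouse skin dries quickly, which ends microbial growth and most nuclease activity early. Over 46 years in a dry collection, its DNA slowly breaks and acquires some deaminated cytosines, but it remains within the tissue. During scraping and brief washes, it stays largely trapped in that matrix while surface material is removed, and it is released only upon digestion.

Foreign DNA is the obvious risk, but to halve the alignment rate it would have to equal the mouse DNA in the library. That happens readily in buried bone, which soil organisms colonize for centuries. It is much less likely in a washed skin yielding 60 ng to 1 µg, against which traces from handlers and reagents are small. A specimen that rotted before drying or later grew mould could be an exception, and extraction blanks would not reveal that.

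Fragmentation is the more probable cost. Trimmed reads of roughly 40 bases or more generally still align, even with occasional damaged bases, so the percentage should suffer little. However, a 70-base insert supplies only 70 unique bases from 200 sequenced, and amplification of the lowest-input libraries adds duplicates. Both reduce useful coverage without much affecting the fraction aligned.

The skins should therefore align at about the same high percentage as the punches, or slightly below it. Rough expectations are 90% or more for most skins and above 95% for punches. The budget needs no large allowance for foreign DNA, but reaching 30-fold unique coverage could take roughly 1.5 to 3 times as many reads for skins because of short inserts and duplicates. A shallow run of the finished libraries would refine that allowance and identify any poor specimen.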